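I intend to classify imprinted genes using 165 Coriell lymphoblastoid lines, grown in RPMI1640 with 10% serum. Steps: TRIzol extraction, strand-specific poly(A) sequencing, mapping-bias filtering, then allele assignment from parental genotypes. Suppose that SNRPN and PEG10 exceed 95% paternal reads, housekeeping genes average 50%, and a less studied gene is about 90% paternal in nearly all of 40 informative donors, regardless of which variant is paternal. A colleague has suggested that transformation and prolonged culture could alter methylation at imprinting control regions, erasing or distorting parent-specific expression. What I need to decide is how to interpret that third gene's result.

Your colleague is right that transformation and culture can disturb methylation, so the question is whether that could produce this pattern. Erosion of an imprint usually moves expression towards 50:50, while random silencing in a nearly clonal line favours either parent by chance. To manufacture your result, culture would have to suppress the maternal copy in nearly all of 40 independent lines. That requires something that already distinguishes the parental chromosomes, which is itself an imprint. The strong paternal expression of SNRPN and PEG10 also argues against widespread erasure, although it cannot vouch for every locus.

A regulatory variant or residual mapping bias could also skew allele counts, but either would follow a particular sequence. Your bias follows the father whichever variant he contributes, and the housekeeping genes show no general paternal skew, so neither explanation fits.

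Culture could matter more for the exact percentage. The 10% maternal signal might reflect slight relaxation in these lines, naturally incomplete silencing, or a minor biallelic isoform. Those possibilities affect how complete you consider the imprint, but leave its direction and existence intact.

I would classify the third gene as imprinted and paternally expressed in lymphoblastoid cells, reporting about 90% paternal reads with some residual maternal expression. You would need primary cells or other tissues to claim the same strength of imprinting there, but you do not need them to make this call.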